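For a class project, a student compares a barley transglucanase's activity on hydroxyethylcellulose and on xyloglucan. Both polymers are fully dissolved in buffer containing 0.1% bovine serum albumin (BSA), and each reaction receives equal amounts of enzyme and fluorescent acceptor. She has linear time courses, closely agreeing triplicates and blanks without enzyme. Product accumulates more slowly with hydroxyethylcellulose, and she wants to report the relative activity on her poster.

**1. When can routine BSA levels distort a donor comparison?**

They can do so when one donor is insoluble cellulose, probably because enzyme sticks to fibres. Then you titrate BSA into the percent range on both donors and measure enzyme retention.

**2. Does that concern apply to her reactions?**

It does not. Both polymers are dissolved, leaving no fibres to trap enzyme, so 0.1% BSA is suitable.

**3. What belongs on her poster?**

She should divide the blank-corrected hydroxyethylcellulose rate by the blank-corrected xyloglucan rate, giving the uncertainty and assay conditions.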